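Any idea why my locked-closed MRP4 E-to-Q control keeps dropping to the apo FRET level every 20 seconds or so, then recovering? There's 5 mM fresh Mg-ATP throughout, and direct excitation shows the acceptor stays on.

Most likely you are seeing real openings, because E-to-Q slows hydrolysis greatly but needn't lock the NBDs shut. The dimer can separate without hydrolysis and close again, so a mutant that is closed most of the time may still reopen as quickly as wild type. Residual hydrolysis at MRP4's one competent site could also contribute. Such mutants hold for many minutes in some transporters, but 20 seconds is plausible. With the acceptor still on and the drops landing at the apo level, blinking is unlikely, and your protein is probably fine.

The quickest check is to compare dwell times at roughly 0.05, 0.5 and 5 mM ATP, keeping magnesium in excess. If these are real cycles, the low-FRET dwells should lengthen as ATP falls, while the closed dwells stay about the same. The open dwells may level off at high ATP, where closure itself becomes limiting, so adding more than 5 mM is unlikely to help. You can also wash out ATP while recording. Molecules should open on about the same 20 second timescale and then stay mostly open.

If the drops ignore ATP, halve the laser power. A change in their frequency would point to a light-driven dye state that still emits, which calls for lower power and fresh Trolox and oxygen scavenger. If neither matters, suspect the dye or protein sticking transiently, and try better passivation or another dye or labeling position.

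To use it as your closed reference, idealize the traces and take the FRET value from the high-state dwells, since the whole-trace average will be too low. Don't assume 100% closed occupancy when normalizing other samples, and correct for bleaching if you report the closed lifetime, because long dwells get cut short.

Should you need a steadier standard, test the mutant alongside wild type preincubated and imaged with 5 mM Mg-ATP and 1 mM orthovanadate, both with saturating substrate. Vanadate leaves some transporters mostly open, so measure closed occupancy and dwell time for both, and accept either as a trap only if it clearly outlasts untrapped wild type. You can also try a lower temperature or, if residual hydrolysis drives opening, ATPγS with the mutant. If you only need the closed FRET value, keep using the mutant, as the openings give you open and closed levels from the same molecule.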